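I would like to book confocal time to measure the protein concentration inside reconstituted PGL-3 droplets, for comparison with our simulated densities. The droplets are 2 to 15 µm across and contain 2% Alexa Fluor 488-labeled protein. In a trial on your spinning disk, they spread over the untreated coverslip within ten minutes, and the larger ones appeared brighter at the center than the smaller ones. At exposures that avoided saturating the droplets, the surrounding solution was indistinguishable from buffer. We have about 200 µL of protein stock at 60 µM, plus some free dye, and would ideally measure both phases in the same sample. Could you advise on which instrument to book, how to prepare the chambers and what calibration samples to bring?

Book a point-scanning confocal, ideally with photon-counting detectors, fluorescence correlation spectroscopy (FCS) and a water immersion objective, for about three hours. The size-dependent brightness probably reflects spinning disk pinhole crosstalk, plus blurring of the smallest droplets.

Use sealed, PEG-silane-coated chambers to limit spreading, or Pluronic F-127 on hydrophobic glass. BSA is quicker but less reliable. Test the coating beforehand, and allow 10 µL per chamber.

Please bring:

- Free dye in your assay buffer, from 1 nM to 100 µM, to calibrate both phases.
- Labeled protein of known dye concentration, under noncondensing conditions, to correct for brightness changes on conjugation.
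- Plain buffer and unlabeled droplets for background.
- Droplets with 0.5% label, which should be fourfold dimmer if the response is linear.

With the pinhole at one Airy unit, measure droplet centers, keeping only sizes where intensity has plateaued. Then measure the dilute phase far from droplets using longer accumulation or FCS, since 1 µM protein gives only 20 nM label. Image standards at matching depth and settings, and divide labeled protein concentrations by 0.02.

If the dilute signal remains too weak, centrifuge 30 µL at the imaging temperature and assay the supernatant. Dye brightness can also change inside droplets, so quantitative phase imaging is a useful independent check before comparing with simulations.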